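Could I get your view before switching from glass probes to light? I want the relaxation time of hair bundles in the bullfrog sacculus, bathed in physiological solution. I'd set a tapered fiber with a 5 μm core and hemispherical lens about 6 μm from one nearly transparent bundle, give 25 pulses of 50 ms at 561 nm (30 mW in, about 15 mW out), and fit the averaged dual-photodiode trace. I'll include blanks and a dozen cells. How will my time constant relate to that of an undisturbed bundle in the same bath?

Let's start with what sets the relaxation time, which is drag divided by stiffness. A glass probe adds its own drag and stiffness, whereas light attaches nothing. With a rough drag of 100 to 200 nN·s/m and a stiffness near 1 mN/m, we expect a passive time constant of a few tenths of a millisecond, with channel gating and adaptation adding slower components.

Could the fiber still load the bundle through the water? A nearby surface does increase drag, but we have a small tip about a bundle's width away, and the epithelium already damps flow at that range. We might expect roughly a few percent to ten percent extra drag, far short of a severalfold change.

Could the pulses injure the cell? We deliver 0.75 mJ per pulse, but water and the bundle absorb very little at 561 nm, so cumulative damage is unlikely, and comparing early and late pulses would reveal it. Mild warming deserves more attention. Viscosity falls only about 2% per degree, but light absorbed in the mitochondria-rich cell body can drive movement through the tip links, adding a thermal tail over milliseconds. We should therefore keep the beam on the bundle and off the soma as far as possible, and avoid forcing one exponential through both a fast relaxation and a slow tail. Aiming briefly at the cell apex would show us what that tail looks like.

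We should expect the fast time constant to be close to that of an undisturbed bundle in the same bath, perhaps slightly longer because of the fiber, and more representative than a probe-loaded value. Keep deflections small, record with at least 10 kHz of bandwidth, and fit the early relaxation after the light goes off. The same bundle's Brownian fluctuations with the fiber withdrawn provide a direct comparison.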